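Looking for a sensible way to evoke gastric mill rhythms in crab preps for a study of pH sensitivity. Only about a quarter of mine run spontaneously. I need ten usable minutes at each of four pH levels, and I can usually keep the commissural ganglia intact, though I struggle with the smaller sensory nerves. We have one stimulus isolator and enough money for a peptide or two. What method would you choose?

Assuming Cancer borealis, I'd stimulate the dorsal posterior oesophageal nerve (dpon) to activate the ventral cardiac neuron pathway. It needs intact commissural ganglia and just one isolator, and the rhythm often outlasts stimulation by tens of minutes. However, if the dpons are among the nerves you lose, stimulate the post-oesophageal commissure (POC), which is sturdier and also triggers a lasting rhythm. Given your dissection trouble, pilot the POC first, and stick with one because their motor patterns differ.

1. Keep both commissural ganglia, the ions and sons, and the connectives with the commissure attached. Record lgn, dgn and lvn.
2. Stimulate the POC at 15 to 30 Hz for 30 seconds, using roughly 1 ms pulses. For the dpon, use ten 6-second trains at 15 Hz, separated by about 10 seconds. Find an effective voltage in control saline and keep it fixed.
3. In two or three pilots, evoke five bouts about an hour apart at control pH. This checks that you get ten usable minutes each time and provides your time control.
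4. Equilibrate for 15 to 20 minutes at each pH during the recovery period, stimulate, and analyze a fixed window, such as minutes 2 to 12. Hold temperature steady and measure pH in the bath.
5. Counterbalance the moderate levels, put the most extreme last, and finish with a return to control. Count failures as data, since recovery helps distinguish a pH effect from rundown.

Stimulate the spontaneously active preparations too, so that all receive the same treatment. If your question concerns the STG circuit itself, build a Vaseline wall and change pH only there. Otherwise, a lost rhythm could simply reflect failure to recruit the projection neurons.

If bouts are too short, cut the ions and sons and drive MCN1 by tonic ion stimulation at 10 to 20 Hz. That rhythm generally lasts as long as you stimulate, and it's the better choice if you want constant input. I'd save the peptide money, as bath application is less dependable for a full gastric mill rhythm. If you do try Gly1-SIFamide, superfuse it at 5 µM and check at control pH that each repeat evokes its characteristic long IC bursts on the mvn. Avoid static incubation at 10 µM, since one exposure can suppress later gastric mill responses to the peptide for hours while sparing the pyloric response, which you could mistake for a pH effect.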